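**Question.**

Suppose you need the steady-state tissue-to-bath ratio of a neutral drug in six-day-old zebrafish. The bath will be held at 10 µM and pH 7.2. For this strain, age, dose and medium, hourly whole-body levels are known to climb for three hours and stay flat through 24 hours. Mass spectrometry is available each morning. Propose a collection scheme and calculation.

**Model answer.** An overnight soak is convenient, but leaves a long stretch unobserved. If uptake slows or elimination strengthens during such a stretch, the endpoint falls below earlier values. Valproate can behave this way in larvae of this age, reaching about 2.5% of a constant bath at one hour but only 0.8% at 18 hours. Evidence across laboratories is mixed, so an uncharacterised exposure needs a time course before anyone assumes a plateau.

That error requires the level to shift before collection. Here the hourly profile, under identical conditions, already establishes that it holds steady, so the ordinary endpoint method is valid.

Soak for 18 hours, wash briefly and assay pools of at least six larvae on three days, using standards in larval matrix. Divide the tissue concentration by 10 µM and report the steady-state ratio.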